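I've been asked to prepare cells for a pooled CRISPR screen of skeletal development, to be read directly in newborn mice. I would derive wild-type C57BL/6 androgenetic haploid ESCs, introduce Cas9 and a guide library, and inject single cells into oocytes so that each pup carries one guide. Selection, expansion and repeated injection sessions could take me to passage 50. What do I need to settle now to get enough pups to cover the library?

My coverage depends on births, and births depend on the cells keeping paternal methylation at the H19 and IG-DMR control regions. A pooled design does nothing to shorten their time in culture.

I'm tempted to leave everything in serum medium with a2i/LIF, the Src inhibitor alternative to 2i. An early pilot would look reassuring, but methylation and births would decline later, just when I need pups. I can't simply begin in N2B27 either, since those outgrowths won't passage.

So I'll derive in DMEM with 15% fetal bovine serum and change completely to serum-free N2B27 after a passage or two. Both get 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF. That preserves both regions to around passage 60. Dropping feeders would simplify selection, but protection through long feeder-free culture is unproven, so I'll use drug-resistant ones.

I'll sort haploids regularly, freeze an early stock, and bisulfite-sequence both regions then, every ten passages or so, and after each engineering step. The library goes only into a well-methylated Cas9 clone already growing in N2B27.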